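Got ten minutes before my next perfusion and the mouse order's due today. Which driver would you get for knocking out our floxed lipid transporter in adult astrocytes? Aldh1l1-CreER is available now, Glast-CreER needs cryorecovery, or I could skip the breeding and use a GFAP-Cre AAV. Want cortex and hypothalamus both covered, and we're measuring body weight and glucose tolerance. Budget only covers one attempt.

Order the Aldh1l1-CreER. It gives broad astrocyte recombination in both cortex and hypothalamus. Glast-CreER is patchier and would cost you months, while GFAP-Cre AAV can recombine neurons and is better suited to targeting a single region.

The main catch is that Aldh1l1 is also expressed in peripheral tissues, notably liver, which matters for a lipid transporter and glucose tolerance. Before ordering, take two minutes to check your gene's liver expression. If it has a major role there, I'd switch to systemic PHP.eB AAV with GfaABC1D-Cre and liver and neuron detargeting sites, provided your mice are C57BL/6. Otherwise, go ahead and check liver deletion alongside both brain regions in your first few animals.

Allow two generations to get Cre-positive homozygous floxed mice. At about eight weeks, give tamoxifen at 75 mg/kg intraperitoneally for five days, treating Cre-negative floxed littermates identically. Tamoxifen itself disturbs weight and glucose handling, so weigh from baseline and wait at least four weeks before glucose testing. Include a Cre-only group if you can afford it.

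For today, get two or three hemizygous males to pair with your floxed females.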